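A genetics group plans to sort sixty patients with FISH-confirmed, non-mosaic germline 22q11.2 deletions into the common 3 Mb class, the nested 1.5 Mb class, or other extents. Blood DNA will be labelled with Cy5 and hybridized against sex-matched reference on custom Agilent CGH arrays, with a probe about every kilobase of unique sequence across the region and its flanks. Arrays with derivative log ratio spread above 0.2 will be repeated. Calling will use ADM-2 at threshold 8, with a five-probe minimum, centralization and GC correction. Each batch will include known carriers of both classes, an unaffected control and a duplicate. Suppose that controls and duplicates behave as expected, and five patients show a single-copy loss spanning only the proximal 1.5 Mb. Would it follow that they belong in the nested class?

What matters here is how the array's resolution compares with the differences between classes. The common deletion runs from low-copy repeat A to D, and the nested one from A to B. At one probe per kilobase of unique sequence, we have roughly a thousand probes inside the nested interval and many hundreds between B and D.

Could noise make a full deletion look short? A single-copy loss ideally gives a log2 ratio of −1, against probe noise of about 0.2 or less. Even if compression reduces the shift to −0.7, hundreds of consecutive deleted probes would have to read as normal, which is very implausible. A threshold of 8 and a five-probe minimum are easily cleared by segments this large. GC waves and Cy5 degradation could disturb ratios, but should not create a sharp step at B, especially while known carriers are called correctly.

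Centralization deserves a look, because a deletion occupying much of a targeted array can pull the baseline towards itself. However, that moves all probes together and preserves the steps between deleted sequence and flanks. The 3 Mb controls also test the more demanding case in every batch.

The repeats themselves lack unique probes, leaving each breakpoint uncertain by up to a few hundred kilobases. That prevents us from naming exact junctions, but class assignment only requires the correct repeat blocks. The nearest alternative, an A to C deletion, removes roughly 300 kb more unique sequence, which hundreds of probes would reveal. An atypical endpoint well outside the repeats would be similarly visible. Mosaicism has already been excluded, and a distal gain on the other chromosome that exactly masks a longer deletion is too rare to be a reasonable explanation for five patients.

We can therefore assign these five patients to the nested 1.5 Mb class and proceed as planned. I am highly confident that the risk of misclassification is small, because the distinction is much larger than the uncertainty in the measurement.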